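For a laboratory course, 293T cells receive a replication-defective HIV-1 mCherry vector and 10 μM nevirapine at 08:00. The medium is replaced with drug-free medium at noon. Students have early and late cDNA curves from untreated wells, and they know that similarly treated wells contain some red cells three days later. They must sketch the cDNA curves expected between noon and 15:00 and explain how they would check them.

**1. What would most people draw first, and what is a better prediction?**
Most would draw a burst at noon as waiting particles resume together. A better sketch is flat or slowly rising, shallower than the untreated wells' initial climb, with late products more suppressed than early ones. Changing the medium does not ensure that inhibition ends.

**2. Would allowing for particle decay repair the burst prediction?**
It would probably not be enough. Decay at roughly 0.3 per hour leaves exp(−0.3 × 4), or about 30%, at noon, but even those survivors cannot be assumed to restart promptly. The reason is unknown, and evidence is limited to high-dose treatment ended by medium exchange.

**3. How should students check their sketches?**
They should run untreated, pulsed and continuously treated wells, changing all media at noon. They then measure both products at noon, hourly and the next day against one untreated reference. A prompt restart requires quick separation from continuous treatment and a slope comparable to the initial untreated rise. Red cells three days later cannot show when synthesis resumed.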